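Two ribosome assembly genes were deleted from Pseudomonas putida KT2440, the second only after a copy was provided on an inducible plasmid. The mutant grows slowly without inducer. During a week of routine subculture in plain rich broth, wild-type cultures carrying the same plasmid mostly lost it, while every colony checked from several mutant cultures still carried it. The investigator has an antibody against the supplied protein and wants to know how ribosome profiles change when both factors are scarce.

Plasmid-free cells arise through imperfect segregation, but they accumulate only if they can multiply. Let s be the fraction of carriers' daughters born without the plasmid. If loss has no effect on growth, the carrier fraction after n generations is (1 − s)^n, which approaches zero. If loss prevents division, nearly every colony comes from a carrier, however large n becomes.

Trouble during construction cannot distinguish these cases, since recombination bias can also prevent recovery. When that is the only evidence, one should try curing and study the sequenced null. Here, wild type shed the plasmid while the mutant kept it. The null is therefore probably dead or very sick, with basal expression sustaining the carriers, and ordinary depletion is appropriate.

After inducer withdrawal, each doubling halves the excess of a stable protein over its basal level B. Starting from P0, the amount after g doublings is roughly P = B + (P0 − B)/2^g.

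Wash out the inducer and collect profiles at successive doublings beside an induced control. Because B is unknown, immunoblot every sample, and report the cells as depleted.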